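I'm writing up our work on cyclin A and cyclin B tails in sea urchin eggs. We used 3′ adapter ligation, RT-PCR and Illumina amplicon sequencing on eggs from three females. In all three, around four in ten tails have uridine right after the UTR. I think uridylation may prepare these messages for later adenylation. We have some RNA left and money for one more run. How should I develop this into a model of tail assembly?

Spend the run on ribodepleted RNA-seq of your remaining egg RNA, prepared without adapter-anchored, gene-specific PCR. Your three samples share one protocol, and that protocol can show plentiful junction uridine when other approaches find very little. Neither more females nor another pass through the reads would rule that out.

Aim for at least a few dozen reads spanning the start of each cyclin's tail, which should distinguish your value from a few percent. In both datasets, exclude genome-encoded bases and calculate, position by position, uridines divided by tails reaching that position. Give the raw counts, and judge separately whether the methods agree on the presence, amount and location of uridine.

If the enrichment reappears, check that individual reads contain uridine followed by adenosine, and then propose your order of addition. If it doesn't, or coverage is too low, present it as an amplicon observation that might be technical and omit the model. This discrepancy has been little studied, so only your own comparison can show whether it affects these eggs.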